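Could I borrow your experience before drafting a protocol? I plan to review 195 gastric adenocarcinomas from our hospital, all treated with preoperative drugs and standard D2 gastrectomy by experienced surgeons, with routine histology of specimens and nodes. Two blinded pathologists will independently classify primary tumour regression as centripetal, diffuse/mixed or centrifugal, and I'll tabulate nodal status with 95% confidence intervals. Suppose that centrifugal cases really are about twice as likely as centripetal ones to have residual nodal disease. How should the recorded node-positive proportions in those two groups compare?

I start by picturing a tumour cell that has survived the drugs in a perigastric node. During the weeks before surgery it persists or regrows, and if it dies, it no longer counts as residual disease. At operation it loses its blood supply, then waits minutes to hours for formalin. Its phosphoproteins and RNA change, but its shape and its place among its neighbours survive ordinary handling. It should still be recognisable as carcinoma on the slide.

But will its node reach a cassette? Treatment shrinks and scars nodes, so I wonder whether poor retrieval could distort the comparison. A standard D2 dissection typically yields roughly 25 to 40 nodes, well above the usual minimum of 16, and just one involved node makes a patient positive. To erase a twofold difference, about half the positive centrifugal patients would have to be missed while almost no centripetal ones were. With the same operation and processing in both groups, I see no reason for such an imbalance.

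The cell must also lie in the plane of section. A tiny deposit may escape the blade, but that misclassifies the patient only if every other deposit escapes too. If I assume, for illustration, that a tenth of positive patients are missed in each group, true proportions of 60% and 30% become 54% and 27%, leaving the ratio intact. Somewhat smaller deposits in one group would shift it only modestly.

I therefore expect the recorded node-positive proportion to be about twice as high in centrifugal as in centripetal cases, subject to sampling error that depends on how the 195 divide. Your plan suits that comparison, and listing node yield by pattern will let readers see how comparable the retrieval was.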